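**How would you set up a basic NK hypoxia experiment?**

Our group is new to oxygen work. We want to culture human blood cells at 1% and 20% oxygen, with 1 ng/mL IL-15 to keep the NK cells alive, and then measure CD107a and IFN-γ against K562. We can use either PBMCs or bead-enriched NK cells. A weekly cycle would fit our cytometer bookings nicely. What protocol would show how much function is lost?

**Best answer:** Change the booking so that you can assay whole PBMCs on day 3. That is when you should see both markers reduced by hypoxia. Wait until day 7 and CD107a will probably look equal, while IFN-γ may favor the hypoxic wells.

The trouble is that your control does not stand still. Given oxygen and IL-15, NK cells proliferate, and their descendants produce less cytokine. The hypoxic cells hardly cycle and keep their output. That is a plausible account of the IFN-γ flip, though a weaker one for CD107a, because divided cells still degranulate quite well.

Skip the beads, too. Enriched NK cells give roughly equal K562 responses at the two oxygen levels on both days.

At the bench, stain the PBMCs with a proliferation dye and split each donor between the incubators. At harvest, incubate with and without K562 for five hours, leaving each sample at the oxygen level it grew in. Then work out the following from the percentage of positive NK cells:

Ratio = (with K562 − without, at 1%) / (with K562 − without, at 20%).

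Show the numerator and denominator alongside it, or a fading control will pass for hypoxic recovery. If IFN-γ comes out higher at 1%, compare cells in the same dye peak. A shrinking difference points to division, which matters especially if you compare donor groups that grow at different rates.

Before claiming that cytotoxicity survives, count dead targets. Week-old hypoxic cultures kill poorly despite normal CD107a, and they have less granzyme B and TRAIL. Day 7 is useful for that assay.

Treat all this as directional guidance from thin evidence, obtained with pressurized hypoxia that can itself boost degranulation. Try both days on a few donors in your own incubators. Work out the timing afresh for high-dose IL-15 or feeder-expanded cells, and expect a different pattern with antibody-coated targets.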